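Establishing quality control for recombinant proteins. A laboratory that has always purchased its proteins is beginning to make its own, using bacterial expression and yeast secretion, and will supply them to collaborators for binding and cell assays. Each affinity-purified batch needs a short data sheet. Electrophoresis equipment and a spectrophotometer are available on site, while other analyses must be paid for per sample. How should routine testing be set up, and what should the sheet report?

Test every batch in house by SDS-PAGE and UV absorbance, and pay for identity confirmation once per construct and endotoxin testing on every batch destined for cells.

Run about 1 and 5 micrograms on a Coomassie gel, reduced and non-reduced, beside a retained reference batch. This shows contaminants, most clipping and disulfide-linked oligomers. Scan from 240 to 350 nm against the final buffer and calculate concentration from A280 using the predicted extinction coefficient. An A260/A280 near 0.6 indicates little nucleic acid, while signal above 320 nm suggests aggregates. Exchange out imidazole first, since it can disturb both absorbance and cell assays.

For each new construct or process change, buy intact mass analysis. Yeast products may need PNGase F treatment first, or peptide mapping if they remain heterogeneous. In that case, ask for evidence of both ends, especially for disordered proteins, since O-glycans survive PNGase F and can make a fragment run at or above the full-length position. Add analytical size exclusion at this stage, and repeat it on batches used for quantitative binding, because aggregates distort affinities. Dynamic light scattering is a cheaper screen but will not resolve monomer from dimer.

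Agree on limits with collaborators beforehand. Reasonable starting points are 95% purity, under 5% aggregate and endotoxin below 1 EU per microgram, or below 0.1 and ideally 0.01 for sensitive immune cells. Test yeast batches too, since buffers and shared columns introduce endotoxin. Wherever a simple activity or binding assay exists, compare each batch with the reference.

The one-page sheet should give the protein, construct boundaries, tags, host, lot, date, predicted mass, extinction coefficient, concentration, volume, buffer and storage instructions. Follow these with the gel image, estimated purity, and identity, aggregation, endotoxin and activity results. State whether full length was confirmed and whether it was sterile filtered, mark omissions as "not tested", and identify results from earlier lots.

Freeze single-use aliquots at minus 80 °C and test a thawed one, so the sheet describes what people receive. Send some matching buffer as their vehicle control.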